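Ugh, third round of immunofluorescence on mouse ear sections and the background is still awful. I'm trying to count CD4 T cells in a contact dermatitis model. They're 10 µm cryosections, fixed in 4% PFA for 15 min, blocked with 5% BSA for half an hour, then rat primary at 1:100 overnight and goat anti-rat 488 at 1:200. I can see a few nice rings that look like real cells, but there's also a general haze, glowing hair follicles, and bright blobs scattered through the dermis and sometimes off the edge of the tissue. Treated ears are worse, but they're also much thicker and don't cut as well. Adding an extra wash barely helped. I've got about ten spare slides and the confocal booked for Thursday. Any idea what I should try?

I'd change the secondary first. Anti-rat can bind mouse IgG, which floods inflamed ears, and blobs off the tissue suggest aggregates.

- For the haze, use a mouse-adsorbed anti-rat at 1:500, and block for an hour in 10% goat serum.
- For the blobs, spin both antibodies at over 10,000 g for 10 minutes, filter the block and keep sections wet.
- Follicles autofluoresce in green, so switch to Alexa Fluor 647 if possible.

Before Thursday, use four treated slides: no antibodies, old secondary only, new secondary only and the full new stain. Glow without antibodies is autofluorescence, while anything added by secondary alone is nonspecific. If only the full stain is hazy, try the primary at 1:300.

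If granular, cell-sized dermal blobs persist, they may be mast cells binding antibody nonspecifically. Check with toluidine blue and try heparin in the block, though it may not help in sections.

Your fallback is directly conjugated CD4. Count only rings around DAPI nuclei.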